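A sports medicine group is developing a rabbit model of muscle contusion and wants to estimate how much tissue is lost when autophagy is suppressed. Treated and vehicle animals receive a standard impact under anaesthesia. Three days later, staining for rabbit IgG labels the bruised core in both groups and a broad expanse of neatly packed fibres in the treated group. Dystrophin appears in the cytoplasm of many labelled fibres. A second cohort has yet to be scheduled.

**1. Do these observations show that treatment killed more fibres?**

No. IgG enters through a permeable membrane, and a fibre may outlive that episode. Internal dystrophin, like internal nNOS, occurs both in dying fibres and in those that apparently recover. If the broad expanse survives, calling it dead could add tens of percentage points to the treated group alone. Without morphology or follow-up, the group can claim only increased permeability.

**2. How should the tissue be scored?**

Scan entire sections stained for IgG, nuclei and laminin, since uptake extends outside the bruise. Stain neighbouring sections with H&E and for embryonic myosin. Choose primaries raised in a species other than rabbit, so that endogenous IgG cannot imitate internalised protein. Establish the IgG cutoff and normal fibre size from uninjured controls for each treatment.

Then code the slides and sort the fibres. The crucial class is leaky: IgG-positive, but normal in size and shape, peripherally nucleated and free of surrounding infiltrate. Necrotic fibres are positive, surrounded or invaded by cells, and usually small or misshapen. Undamaged fibres are negative and look normal. Keep separate counts of regenerating and uncertain fibres.

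For every rabbit, divide the necrotic and leaky counts each by the total fibre count and multiply by 100. Also measure the infiltrated area and the density of necrotic fibres inside it, remembering that slow clearance can raise this density as well as extra death.

**3. What should the second cohort test?**

It should test the fate of the broad expanse at about day 6. Large, unlabelled fibres with peripheral nuclei and dystrophin back at the sarcolemma favour survival. Small fibres with central nuclei and embryonic myosin favour death followed by regeneration. Loss of IgG fits both outcomes. This check matters because survival has been inferred only from limited mouse work, and both the behaviour and its timing could differ in rabbits.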